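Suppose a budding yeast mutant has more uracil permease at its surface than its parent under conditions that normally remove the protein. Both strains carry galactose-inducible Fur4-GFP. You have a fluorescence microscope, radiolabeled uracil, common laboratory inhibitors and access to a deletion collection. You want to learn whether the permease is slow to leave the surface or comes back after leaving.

Measure return by promoter shutoff without cycloheximide, and add the drug only when you intend to block that return.

**Question 1. Why not use cycloheximide throughout to follow pre-existing protein?**

It can remove the process being measured. The ESCRT mutant vps37Δ normally returns internalized Fur4 to the surface within an hour of refeeding, but shows no detectable recycling in 0.1 mg/ml cycloheximide. A drug chase can thus make a sorting mutant appear normal. The mechanism is unknown, and other cargoes, strains or doses need their own check.

**Question 2. How do you measure return and perform that check?**

Include vps37Δ as the positive control, since the parent sends Fur4 to the vacuole. Induce with galactose for about 90 minutes and repress with glucose for 20. Measure uptake, then starve for carbon for about 60 minutes, until surface fluorescence vanishes. Split the cells and restore glucose, adding cycloheximide to just one portion. At about 3, 10, 30 and 60 minutes, take images and calculate 100 × uptake / pre-starvation uptake. Recovery confined to the untreated portion indicates recycling that the drug blocks.

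**Question 3. How does the block reveal why the mutant retains Fur4?**

Start both strains with permease at the surface. Trigger endocytosis with either uracil at 40 µg/ml, which leaves recycling possible, or cycloheximide. Follow them for up to two hours. For the drug-treated cells, plot percent initial uptake on a log scale against time and compare slopes. Slower loss in the mutant suggests impaired internalization. Normal loss with the drug but delayed clearance with uracil suggests increased recycling, although a subtle entry defect remains possible. As the triggers are different, back this up by confirming normal ubiquitination at the surface and no added 5-fluorouracil sensitivity when the mutation is combined with an ESCRT mutation.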